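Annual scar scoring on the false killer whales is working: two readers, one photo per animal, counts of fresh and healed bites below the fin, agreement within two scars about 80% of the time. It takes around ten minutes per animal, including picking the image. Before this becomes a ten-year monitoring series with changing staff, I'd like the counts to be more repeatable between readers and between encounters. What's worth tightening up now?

I'd first fix exactly which patch of skin gets counted, because differences in visible flank can look like gains or losses of scars. Define a box below the fin, scaled to the length of the fin base, and score only sharp, nearly broadside images showing all of it. Keep left and right sides separate, and record obscured patches as unscorable, never zero.

Next, write a short illustrated guide covering fresh versus healed, minimum size, overlapping bites and boundary cases. Have readers mark each scar on a copy, independently and blind to earlier years, then keep both raw counts alongside the consensus. The marks reveal whether matching totals represent the same scars.

For staff changes, set aside about 30 images spanning light to heavy scarring. Have newcomers score them after training on other pictures, and everyone repeat them annually. Track the average signed difference too, since someone who always counts one extra passes your current check but could create a trend.

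Finally, score about 20 animals from two encounters a few days apart. If those counts differ much more than repeat readings of one photo, tighten image selection before adding training. Archive the originals and annotations so a future team can rescore them if the rules change. Keep sharp oblique frames too, since healed cookiecutter bites are depressions and may show better at an angle. Check whether yours do by following known scars through a few surfacings. If so, use those frames to check scars that seem to vanish, recording the result separately from the standard count.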